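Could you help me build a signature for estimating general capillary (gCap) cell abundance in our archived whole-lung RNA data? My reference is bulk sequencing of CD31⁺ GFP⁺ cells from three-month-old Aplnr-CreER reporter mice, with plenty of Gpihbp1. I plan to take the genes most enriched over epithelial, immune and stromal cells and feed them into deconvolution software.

Fix the reference first, or arterial and venous genes could enter your signature and be scored as capillary abundance. Although your cells are gCap-enriched, the driver also labels arteries and veins, including big ones, and labeled venules share Gpihbp1. Tissue estimates run near 4%, possibly missing tiny vessels, while sorted purity remains undetermined. Prepare a new reference with candidate CD157⁻ Kit-high gates, validating them by reduced Slc6a2, Amigo2 and Gja5 against your present sort. If that fails, derive the signature from gCap cells identified in single-cell data.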